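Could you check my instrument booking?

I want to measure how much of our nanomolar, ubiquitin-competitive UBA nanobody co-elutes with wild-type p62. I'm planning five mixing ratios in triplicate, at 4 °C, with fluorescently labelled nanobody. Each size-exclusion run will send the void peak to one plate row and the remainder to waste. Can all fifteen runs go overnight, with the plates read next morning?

Hold the booking until you've done a pilot. Your collection window is set by the size of an assembly before anything binds it. A partner can change that size drastically, even from a site outside the polymerizing domain, and the complex then misses the window.

Here, the higher ratios could send most bound nanobody to waste. All three replicates might agree, and you would conclude that a good binder hardly binds.

There is a UBA nanobody that disrupts p62 oligomers with PB1 left intact, so that p62 elutes late, close to a PB1 mutant. The mechanism is unknown, and other UBA binders need testing individually. First run wild type alone, K7A/D69A alone, nanobody alone, and a mixture with nanobody in excess over subunits and well above its dissociation constant. Keep every fraction through the free-nanobody peak, and locate full-length p62 on gels. Use the mutant as your marker, since globular standards misjudge this partly disordered protein. Then book enough plates to collect continuously at every ratio, and sum the bound signal wherever p62 appears.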